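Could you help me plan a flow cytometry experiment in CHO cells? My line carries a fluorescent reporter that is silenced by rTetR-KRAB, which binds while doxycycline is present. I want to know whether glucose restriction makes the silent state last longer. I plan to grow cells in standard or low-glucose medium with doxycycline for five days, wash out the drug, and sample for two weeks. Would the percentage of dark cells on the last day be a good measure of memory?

That depends on how the cultures compare before washout. While doxycycline is still present, run them side by side with identical cytometer settings and the same size gate. Overlay the full fluorescence distributions, and repeat with independent cultures.

The reason comes from fission yeast. There, low glucose lowers the anti-silencing protein Epe1 and increases silencing beside a native heterochromatin boundary, yet it weakens silencing of the TetR-Clr4-SET/tetO-gfp+ memory reporter before the initiator is released. That defect is known at that one reporter, so your overlay has to tell you whether CHO cells do anything similar.

Cells that begin poorly silenced can finish bright even with intact inheritance. Dividing by the starting dark fraction would rescale your curve without making the starting chromatin equivalent. Watch growth too, because replication dilutes histone marks and fewer divisions can pass for better memory.

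If the distributions match, proceed with the washout. If the restricted cells are reproducibly brighter, report that glucose restriction impairs initial silencing, and leave inheritance unresolved in this assay.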